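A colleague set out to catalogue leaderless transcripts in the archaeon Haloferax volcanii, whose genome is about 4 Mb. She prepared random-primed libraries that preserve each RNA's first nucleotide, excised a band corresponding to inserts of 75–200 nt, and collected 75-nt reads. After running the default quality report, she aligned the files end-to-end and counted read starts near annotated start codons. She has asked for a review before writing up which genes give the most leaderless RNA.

The ranking depends on an unchecked assumption, namely that the band held only inserts of the intended size. Short inserts can survive gel selection in numbers large enough to put 3′ adapter in half the reads. Why they survive is uncertain, but end-to-end alignment rejects reads with more than a few adapter bases, so some genes could be badly undercounted. I recommend the following reanalysis.

First, she should search the original files for adapter and plot where it starts. The default report may overlook a custom tail, which can be recognised as a recurring sequence after the genomic portion. If it is rare and nearly all reads align in full, no rescue is needed.

Otherwise, she should trim it, leave the 5′ ends unchanged, record lengths and realign all reads, whether trimmed or not. Remaining failures should lose one 3′ base at a time until their prefixes match exactly. Only a match followed by adapter demonstrates a short insert, because miscalls and mispriming interrupt matches too.

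The shortest trusted match should start at 14–16 nt and be adjusted with shuffled reads. For length k and genome size G, about 2G/4^k hits arise by chance, or roughly 30 at 9 nt and 0.03 at 14 nt here. Anything below the cutoff belongs in a tentative list.

She should then count 5′ bases by strand, weighting n equivalent locations at 1/n each and retaining unique-only counts. It is essential to tabulate full-length reads, confirmed short inserts and other prefixes separately. Different genes may dominate each class, and abundant short inserts need not mean abundant complete mRNA.

For each length, she can divide the share of mapped reads in start-codon windows by those windows' share of the genome, with 1 indicating uniform coverage. Patterns should be compared with non-promoter controls and persist among unique reads, with adapter required for short ones.

Finally, the added alignments should approximate the number of mappable adapter-bearing reads and pile up at established start sites.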